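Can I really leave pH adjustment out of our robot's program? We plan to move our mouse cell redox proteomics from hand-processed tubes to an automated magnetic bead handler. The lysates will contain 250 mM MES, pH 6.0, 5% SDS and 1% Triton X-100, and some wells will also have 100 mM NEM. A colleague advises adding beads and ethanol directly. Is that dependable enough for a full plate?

Yes, you can rely on it. Direct SP3 capture from that buffer works for mouse cell lines and muscle, both by hand and on automated equipment. Expect around 90% or more of pure albumin to bind from pH 6.0 MES with SDS and Triton. Cell lysate also binds well, even at 100 mM NEM, so dispensing base would just cost time and tips.

Shear the DNA and finish the 30-minute incubation at 55 °C before filling a deep-well plate. Per well, use 200 µg of protein in 200 µl, 40 µl of a 50 µg/µl carboxylate bead suspension and 400 µl of absolute ethanol. Program mixing, magnetic collection and two 80% ethanol washes.

The enzymes still need mildly alkaline conditions, so release the beads into 50 mM HEPES, pH 7.7, with trypsin and Lys-C at 1:100 each. Combine the digest with one more elution, and allow for getting about half your input or more back as peptides. Delete the adjustment step and run all the wells on the same program.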